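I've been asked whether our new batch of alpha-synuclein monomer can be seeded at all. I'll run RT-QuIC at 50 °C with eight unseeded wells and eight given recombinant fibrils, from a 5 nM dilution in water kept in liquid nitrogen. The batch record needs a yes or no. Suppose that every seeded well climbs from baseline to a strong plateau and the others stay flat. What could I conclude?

Spontaneous aggregation is the obvious worry, but eight flat unseeded wells would dispose of it.

The seed does go through a freeze after dilution, and storage can alter a particle's activity without altering its mass. These fibrils can seed sooner once frozen and thawed in water, perhaps through fragmentation, whereas in cerebrospinal fluid they show no obvious change. That misleads anyone who converts the lag into a concentration or a detection limit.

My record asks for neither. Even a livelier seed can produce that rise only if the monomer is able to grow onto it, and an earlier yes is still a yes. I'll use the stored dilution as planned and, given those curves, enter the batch as seedable.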